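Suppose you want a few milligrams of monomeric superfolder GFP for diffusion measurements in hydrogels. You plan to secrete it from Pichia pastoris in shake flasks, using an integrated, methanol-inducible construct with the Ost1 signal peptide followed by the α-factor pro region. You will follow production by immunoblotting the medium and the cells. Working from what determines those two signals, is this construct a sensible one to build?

Begin with how a band in the medium comes about. A GFP molecule must be made, enter the endoplasmic reticulum (ER), leave it, and avoid diversion to the vacuole. Neglecting lysis and breakdown in the medium:

Secreted amount ≈ amount made × fraction entering the ER × fraction exported × (1 − fraction diverted).

Take entry first. The Ost1 signal peptide gets this GFP into the ER with or without a pro region, so the planned construct does well on that term. For export, the pro region supplies a signal that promotes departure from the ER.

Diversion is where this design can lose. In wild-type Saccharomyces cerevisiae, the receptor Vps10 sends part of the GFP to the vacuole, and the share is larger when the pro region follows Ost1. In that yeast you would get more by fusing the GFP directly to Ost1.

Your host, however, is Pichia, where this GFP barely accumulates in the vacuole. The reason for dropping the pro region therefore falls away. Ost1 with the pro region outperforms the complete α-factor leader here, as does Ost1 alone, and either is a sound choice.

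Leader rankings vary among laboratories, so let your ordinary clone screen confirm the choice:

1. Pick a few transformants with the same copy number, along with matched clones carrying Ost1 alone and the complete α-factor leader as references.
2. Induce them at equal density and harvest them at the same time.
3. Separate cells from medium, and blot equal culture equivalents of each.
4. Compare the amounts in the medium. For your construct, expect little product to remain in the cells.
5. Check that the secreted band has the size of mature GFP, since a retained pro region would affect diffusion.

Build the construct as planned, pro region included, and grow the flasks from a clone that secretes well and gives the correct size.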